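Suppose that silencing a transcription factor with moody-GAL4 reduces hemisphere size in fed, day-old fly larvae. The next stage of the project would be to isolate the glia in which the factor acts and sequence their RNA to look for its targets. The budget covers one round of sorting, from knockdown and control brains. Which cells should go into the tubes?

The usual choice would be subperineurial glia alone, following the driver's reputation, but that could discard the relevant cells. At this stage moody-GAL4 labels most subperineurial glia and close to half of neuropil glia, and probably drives silencing in both.

Hemisphere size is a single readout of changes in all affected cells. It carries no record of their identity, so the candidates must come from the expression pattern.

To obtain that pattern, express a nuclear reporter at the same age, diet and temperature, and stain about ten hemispheres for Repo. For each subtype s, let N(s) be the number of glial nuclei assigned to it by anatomy alone, and L(s) the number of those carrying reporter. Then:

Coverage of s = L(s) / N(s).

Specificity = L(subperineurial) / all labeled cells.

Subperineurial coverage contains no term for other cells, so it can be high while specificity is poor. Every subtype with substantial coverage therefore remains a candidate, and neither ratio establishes cause. If your counts show the expected pattern, collect both subperineurial and labeled neuropil glia, and assign the candidate targets to that combined group.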